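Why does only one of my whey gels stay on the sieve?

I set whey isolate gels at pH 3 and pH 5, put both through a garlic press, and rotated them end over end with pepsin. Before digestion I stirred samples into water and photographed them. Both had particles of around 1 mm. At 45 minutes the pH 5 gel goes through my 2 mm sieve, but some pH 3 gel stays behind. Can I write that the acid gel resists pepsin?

Best answer: That would blame the enzyme for what may be stickiness. Minced pH 3 whey gel can form clumps that survive gentle rotation, while equally fine pH 5 mince passes freely. Your photographs show separated, undigested fragments, but the sieve meets whole clumps.

Digest an extra tube for each time point. Ease it into a wide dish and photograph it straight away, adding nothing. Tilt the dish to see what moves as a unit, switch off watershed splitting, and size each unit as d = 2√(area/π). Report the fraction of total area in objects over 2 mm. Afterwards, dilute, disperse and photograph the same sample. Treat the pH 5 gel identically to gauge chance overlap.

Also photograph what the sieve holds before rinsing it. If it disperses into pieces under 2 mm, clumping is the likely cause. Before claiming anything about pepsin, measure free amino groups and digest pH, because a gel can hydrolyse faster and still pass more slowly.

The clumping explanation rests mostly on visual observation, so try these checks on a few tubes first.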